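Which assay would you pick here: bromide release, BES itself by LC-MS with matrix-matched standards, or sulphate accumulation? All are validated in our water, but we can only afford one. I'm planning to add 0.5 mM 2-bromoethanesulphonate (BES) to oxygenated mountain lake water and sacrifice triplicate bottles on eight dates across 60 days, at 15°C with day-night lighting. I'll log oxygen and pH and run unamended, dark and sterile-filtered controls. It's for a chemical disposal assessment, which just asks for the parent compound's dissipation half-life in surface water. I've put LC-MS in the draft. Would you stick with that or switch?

A BES molecule entering this lake water is a small, permanently charged sulphonate. It will not escape into the headspace and has little reason to stick to glass or particles, so a fall in its dissolved concentration should reflect uptake or transformation. Over the following weeks it may sit unchanged, hydrolyse, react with something generated by light, or be consumed by bacteria. The dark and sterile-filtered bottles help separate those routes.

What it leaves behind depends on which bond breaks first. Displacement of bromine yields bromide, but the sulphur can remain in a product such as isethionate. Sulphate would then appear late, and some might be assimilated, making the parent seem more persistent than it is. Bromide follows the parent more closely, but attack at the sulphonate end could leave a brominated intermediate and delay that signal too. Either ion needs an assumption about the pathway before it gives a parent half-life. Measuring BES needs none, and the assessment does not ask what the products are.

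As the bottle waits for its sampling date, vigorous degradation could draw down oxygen or acidify poorly buffered mountain water, but you are logging both. Microbes might also take time to adapt, and eight dates in triplicate should reveal a substantial lag. If little disappears by day 60, a half-life exceeding 60 days under these conditions is still a usable answer. Bromide could reveal a few percent conversion more sensitively, but that would support only a long extrapolation.

When the bottle is finally opened, the surviving molecule reaches the ion source alongside salts and dissolved organic matter that could suppress its signal. Your matrix-matched standards and validation in this water address that, while the unamended bottles expose background interference. Starting at 0.5 mM should leave ample signal through several halvings. Stick with LC-MS and run the study as drafted.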